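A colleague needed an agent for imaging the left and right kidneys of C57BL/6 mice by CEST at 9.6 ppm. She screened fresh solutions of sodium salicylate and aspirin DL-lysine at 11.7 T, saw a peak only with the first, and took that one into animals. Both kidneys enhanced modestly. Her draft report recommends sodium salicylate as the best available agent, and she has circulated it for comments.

Advancing only the phantom winner is routine, but it discards compounds that the body activates. Aspirin turns into salicylate within minutes in a mouse and, possibly through better delivery, can yield about triple the renal contrast with a quicker onset. The size of that benefit remains uncertain, so she should measure it before recommending anything. Once tolerability is confirmed, she should give 100 µL of each fresh 300 mM solution intravenously to separate mice, image for 60–70 minutes, and rank the agents by enhancement over baseline at 30–40 minutes.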